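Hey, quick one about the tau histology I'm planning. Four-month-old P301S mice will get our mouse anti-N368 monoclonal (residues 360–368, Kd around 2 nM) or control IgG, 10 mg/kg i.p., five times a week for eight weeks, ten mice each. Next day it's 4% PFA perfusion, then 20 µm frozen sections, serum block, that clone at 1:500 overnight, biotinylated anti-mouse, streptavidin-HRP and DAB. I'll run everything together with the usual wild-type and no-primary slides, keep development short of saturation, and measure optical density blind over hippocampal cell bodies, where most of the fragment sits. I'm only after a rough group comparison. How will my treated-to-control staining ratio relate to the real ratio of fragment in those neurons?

Your staining ratio should track the real ratio well enough for a rough comparison, so a clear drop in the treated mice would reasonably mean less fragment in those neurons.

Since you're dosing and staining with the same clone, I did wonder whether injected antibody could occupy the epitope and make hidden fragment look cleared. That would need it to cover a substantial share of the fragment and also be invisible to your detection. The first is unlikely, because brain IgG is only roughly 0.1% of the plasma level, and much less reaches the neuronal cytoplasm. Your dosing could give appreciable binding outside cells, but you're measuring a mostly intracellular pool, and perfusion removes the circulating antibody before you cut the cells open.

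The second doesn't fit your protocol either. The injected antibody is mouse IgG, so any that remains on the fragment will generally be picked up by your anti-mouse secondary, just as the staining antibody is. An occupied site still produces DAB. Both groups get the same IgG dose, so nonspecific background should be similar, and your no-primary slides will show its size.

Subtract background and average sections to one value per mouse, then compare the ten against ten. DAB isn't strictly linear, even short of saturation, so read a ratio of 0.6 as a substantial reduction of approximately that size. I'd run it as planned.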